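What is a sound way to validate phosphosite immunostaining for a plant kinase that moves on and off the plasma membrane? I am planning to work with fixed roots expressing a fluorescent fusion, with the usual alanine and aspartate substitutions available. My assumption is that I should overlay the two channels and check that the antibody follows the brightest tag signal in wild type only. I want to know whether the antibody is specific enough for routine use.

The tag reports all of the fusion protein, while the antibody reports only molecules carrying its epitope, so the two can disagree. In Arabidopsis roots overexpressing YFP–D6PK, the phospho-S310/S311 antibody misses wild type at the plasma membrane, stains the aspartate mimic there, and stains internal wild type after brefeldin A (BFA). Your overlay would wrongly fail it.

For another kinase with BFA-sensitive cycling, start from what works for D6PK. Compare 30 minutes in 10 µM BFA with a mock treatment, looking for new internal staining and better correlation with the tag. Give the same dose to a knockout that also lacks any relatives sharing the epitope.

Blot wild-type, phosphatase-treated, alanine and aspartate proteins as well. This tests phosphate dependence and tells you whether your particular antibody sees the mimic, which you cannot assume. Untreated wild type is still a reasonable positive control if your protein is stably phosphorylated.

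When the blot shows phosphate dependence and the tag-matched internal signal appears in wild type but not the knockout, accept the staining, even with blank membranes or a stained mimic.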